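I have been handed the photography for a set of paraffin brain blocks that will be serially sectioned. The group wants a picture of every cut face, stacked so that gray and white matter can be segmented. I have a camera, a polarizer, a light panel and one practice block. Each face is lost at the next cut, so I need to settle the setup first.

I can't shoot straight on, because I would see through the wax to tissue that hasn't been cut yet. Placing the lamp and camera on opposite sides at Brewster's angle, about 57° from normal, and passing s-polarized light will isolate the surface. If I stop there, though, I will mostly be photographing blade marks, with little tissue contrast.

So my real job is tuning the lamp. With both tissue types exposed, I'll keep the camera and polarizer still, lift the lamp a few degrees, and point it down at the block. I'll try several positions on one face. If submerged anatomy appears, I have overshot. I want the clearest contrast short of that, and I can filter leftover stripes later.

I mustn't assume white matter will be the brighter class, since the order can swap as the lamp moves. I'll assign labels from anatomy once everything is clamped.

Support for this is only qualitative, so I'll reslice a practice stack to look for depth smearing and check its borders against a stain.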